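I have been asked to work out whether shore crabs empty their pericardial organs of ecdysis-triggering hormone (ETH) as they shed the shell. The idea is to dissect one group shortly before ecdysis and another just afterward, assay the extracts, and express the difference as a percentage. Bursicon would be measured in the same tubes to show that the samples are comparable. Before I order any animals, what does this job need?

Above all, it needs whole organs. Most ETH boutons are on the anterior and posterior bars next to the branchiocardiac veins, with some on the dorsal trunk. Bursicon is plentiful even in the ventral trunks, where ETH is sparse. I could therefore collect plenty of bursicon while missing much of the ETH. An incomplete intermolt organ can give around a twentieth of the usual ETH, most likely through loss of those regions. The size of the error near the molt is unsettled, but that is when the organs are fragile and almost transparent.

First, I will test bursicon as a control in three to five intermolt crabs. From each I will remove both organs intact, keep one whole, and divide the other into the regions beside the veins and the remainder. I will assay both peptides in all three extracts. Do the pieces sum to the whole partner? Does the remainder keep its bursicon while losing ETH? If it does, bursicon cannot vouch for my dissections. I will rely on a reference only if it tracks ETH loss here or shares ETH's location in double immunolabeling.

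Second, as the first fix to try, I will score every experimental organ for intact ETH-rich regions before extraction. Exclusions will rest on anatomy alone, since discarding low readings could discard real release.

Third, I will measure ETH in closely staged hemolymph. It climbs during active ecdysis, reaches low nanomolar levels just before emergence finishes, and is back at baseline within two hours. I will confirm HPLC co-elution with synthetic ETH, because nonspecific immunoreactivity probably inflates titers. This demonstrates release without identifying its source or the fraction released.

Last, I will decide what I can claim, since a real fall in the store remains unproven. With verified complete organs in both groups, I will calculate 100 × (1 − mean after / mean before). Otherwise I will report recovered amounts with no percentage, even if bursicon is flat.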